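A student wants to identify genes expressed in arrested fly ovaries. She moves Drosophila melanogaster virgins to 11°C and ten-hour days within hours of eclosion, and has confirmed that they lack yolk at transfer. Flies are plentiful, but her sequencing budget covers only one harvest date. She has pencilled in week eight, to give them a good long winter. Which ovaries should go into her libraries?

Deep arrest in these flies is temporary. Yolk deposition probably outruns arrest, so roughly half have yolk within two weeks. Apparent resorption makes it rarest near week three. Arrest then weakens despite the cold, restoring yolk in about half by weeks six to nine. It follows that week-eight libraries would mix arrested and developing ovaries.

First dissect four groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9. Calculate the fraction with any chamber at stage 8 or beyond, and harvest at its minimum. These timings rest on limited evidence, so locate that minimum for each strain.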